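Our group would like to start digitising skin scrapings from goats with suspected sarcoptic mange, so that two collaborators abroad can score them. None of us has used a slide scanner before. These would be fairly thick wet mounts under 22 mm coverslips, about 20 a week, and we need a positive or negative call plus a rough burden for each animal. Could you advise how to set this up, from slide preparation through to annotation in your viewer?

Start with five trial slides, because thickness will be your main obstacle. Scrape a consistent area, clear in 10% KOH until the crust softens, and split thick material across slides. Seal the coverslips with nail varnish, check with the scanner operator that wet mounts are acceptable, and scan the same day.

Scan the whole coverslip at 10x, or 20x if needed, with automatic tissue detection off. Try seven planes about 15 micrometres apart, and expect several gigabytes per slide. If focus stays poor, digest and centrifuge the sample, then mount the sediment.

In the viewer, give each collaborator coded slides and a separate, hidden annotation layer for marking mites, eggs, mite fragments, eggshell fragments, faecal pellet piles and uncertain objects. QuPath is a free alternative. Cut mites and hatched shells can pass as debris, so share reference images. Call mites or eggs positive, and fragments or pellets alone if both scorers agree they're Sarcoptes, tallying these separately to see what they add in goats. Grade each animal as 0, 1 to 5, 6 to 20 or over 20 intact mites. Check the first 20 against the glass.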